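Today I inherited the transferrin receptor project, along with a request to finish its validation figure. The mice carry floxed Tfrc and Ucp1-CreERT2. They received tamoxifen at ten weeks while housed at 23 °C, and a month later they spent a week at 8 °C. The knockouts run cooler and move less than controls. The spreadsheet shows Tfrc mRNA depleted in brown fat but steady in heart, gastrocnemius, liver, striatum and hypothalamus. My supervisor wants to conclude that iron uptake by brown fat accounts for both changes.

My first impulse is to add spleen and marrow, since this is an iron project. But choosing by physiological relevance tells me little about where the driver acts. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells even with a spreadsheet like ours, and Tfrc is expressed there. That possibility rests on scant, qualitative reporter evidence, so I should test it without assuming it explains anything.

Grinding up a brain will not help. The expected Ct increase is −log2(1 − f), where f is the share of transcript lost. A 1% loss would move it by roughly 0.015 cycles.

The figure therefore needs a map before it needs more PCR.

1. I will pair our own CreERT2 line with Rosa26-tdTomato, since images from the constitutive line would not describe our mice.
2. I will dose the offspring identically at ten weeks and repeat both housing temperatures. Littermates lacking Cre will set the background, and untreated carriers will expose recombination without tamoxifen.
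3. I will go through the whole body under the fluorescence stereomicroscope and follow up with sections. The ventricles must be included with their choroid plexus still attached.
4. Wherever I see label, I will probe knockout tissue in situ for the deleted Tfrc exon. An easily recombined reporter cannot speak for our locus.
5. I will measure Tfrc in inguinal fat after the cold week. Normal levels would make sense if browning began after the tamoxifen was gone.
6. If Tfrc is lost somewhere that could affect temperature or movement, I will request local deletion or an independent driver before we credit brown fat.

Meanwhile, my legend will read: "Tfrc mRNA fell in brown fat, with no detectable change in heart, gastrocnemius, liver, striatum or hypothalamus. We did not assess the choroid plexus, where this otherwise highly selective driver has been reported to label a small fraction of cells."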